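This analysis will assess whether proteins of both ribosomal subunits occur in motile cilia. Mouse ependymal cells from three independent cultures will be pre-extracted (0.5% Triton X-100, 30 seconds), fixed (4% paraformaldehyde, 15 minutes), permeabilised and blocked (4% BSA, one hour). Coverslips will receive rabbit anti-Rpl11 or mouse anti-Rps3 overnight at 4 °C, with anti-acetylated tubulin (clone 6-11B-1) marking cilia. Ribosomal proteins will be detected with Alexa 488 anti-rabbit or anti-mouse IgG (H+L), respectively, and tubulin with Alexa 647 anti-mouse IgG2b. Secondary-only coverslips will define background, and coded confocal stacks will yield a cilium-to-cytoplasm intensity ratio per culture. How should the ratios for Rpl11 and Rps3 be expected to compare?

Secondary antibodies recognise the species and class of a primary antibody, regardless of its target. Clone 6-11B-1 is a mouse IgG2b, and anti-mouse IgG (H+L) binds all mouse IgG subclasses. On the Rps3 coverslips, the Alexa 488 secondary will therefore label the tubulin antibody that densely coats each axoneme, as well as anti-Rps3.

The Rps3 ratio is expected to be high, probably well above the Rpl11 ratio, whether or not cilia contain Rps3. Ordinary nonspecific sticking to cilia is a lesser concern, since it is only a possibility, whereas this binding is built into the staining. Secondary-only coverslips will look clean because they lack the tubulin antibody. The Rpl11 coverslips escape the problem, provided the anti-rabbit secondary is cross-adsorbed against mouse IgG.

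As designed, the two ratios cannot be compared, and ciliary 488 signal will not count as evidence for the small subunit. Rps3 will instead be detected with a rabbit primary, or with a subclass-specific secondary if the mouse antibody is not IgG2b. Coverslips receiving anti-acetylated tubulin and both secondaries, without the ribosomal primary, will define background for each staining.

Proteins of both subunits will be reported in cilia only if each exceeds that background in all three cultures, ideally confirmed with a second antibody. The corrected ratios need not match, since epitope accessibility and extraction can differ between the proteins.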